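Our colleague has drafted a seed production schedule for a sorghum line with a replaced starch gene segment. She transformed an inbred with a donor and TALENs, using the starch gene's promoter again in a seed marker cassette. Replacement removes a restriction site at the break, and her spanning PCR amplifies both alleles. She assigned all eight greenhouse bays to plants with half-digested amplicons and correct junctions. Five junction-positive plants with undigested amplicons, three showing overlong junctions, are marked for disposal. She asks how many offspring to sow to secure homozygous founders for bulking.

The choice of parents needs changing before the sowing number matters. Rescue the five plants with undigested amplicons and give them the first five bays. No amount of sowing will recover a replacement that a parent cannot transmit.

Her chosen plants resemble heterozygotes, but the marker cassette supplies the target's promoter. Donor copies can therefore recombine into a real junction and integrate at random. Ectopic targeting and changes confined to nongermline tissue can also mislead. Complete resistance probably reflects strong, early cutting, sometimes with one allele replaced and the other mutated by end joining.

I would revise the schedule as follows.

1. Map the primers against all transferred DNA, including the marker cassette.
2. Repeat the digest beside an inbred control that cuts completely. Score cut signal over total signal as roughly 0, 50, 75 or 100%.
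3. Record junction sizes and keep the overlong ones. They may be donor inserted into donor, but may also be true targeting with end joining on that side.
4. Allocate bays to fully resistant plants with any junction, fill the other three with half-digested plants, and rank mostly cut plants last.
5. Self them and sow about twelve offspring each, or 96 altogether. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, or 97% at twelve. Sow more where chimerism is suspected.
6. Find offspring that retain the junction but are negative in an original-allele PCR. Sequence their spanning product to confirm that it is solely donor-derived. Reject junctions that segregate independently of the target.
7. Verify both ends by DNA blot and long-range PCR, since one correct junction does not vouch for the other.

The ranking rests on little evidence, and end joining alone can produce resistance. She should expect some families to fail and book the bulking space only after confirming founders.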